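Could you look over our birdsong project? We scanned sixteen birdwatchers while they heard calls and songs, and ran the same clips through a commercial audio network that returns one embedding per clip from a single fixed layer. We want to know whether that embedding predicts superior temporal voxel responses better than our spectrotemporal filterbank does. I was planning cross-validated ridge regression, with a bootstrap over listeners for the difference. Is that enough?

Go ahead with ridge and the bootstrap. Use identical held-out clips for both feature sets, tune penalties within training folds, and resample listeners' paired score differences. Extra caution is needed when people search layers for a region's counterpart, because regression and representational similarity analysis weight features differently and can reliably choose different winners. That calls for running both. Your network supplies one fixed layer and your question concerns prediction, so there is no assignment to shift. Report the difference and its interval as a comparison of predictive accuracy.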